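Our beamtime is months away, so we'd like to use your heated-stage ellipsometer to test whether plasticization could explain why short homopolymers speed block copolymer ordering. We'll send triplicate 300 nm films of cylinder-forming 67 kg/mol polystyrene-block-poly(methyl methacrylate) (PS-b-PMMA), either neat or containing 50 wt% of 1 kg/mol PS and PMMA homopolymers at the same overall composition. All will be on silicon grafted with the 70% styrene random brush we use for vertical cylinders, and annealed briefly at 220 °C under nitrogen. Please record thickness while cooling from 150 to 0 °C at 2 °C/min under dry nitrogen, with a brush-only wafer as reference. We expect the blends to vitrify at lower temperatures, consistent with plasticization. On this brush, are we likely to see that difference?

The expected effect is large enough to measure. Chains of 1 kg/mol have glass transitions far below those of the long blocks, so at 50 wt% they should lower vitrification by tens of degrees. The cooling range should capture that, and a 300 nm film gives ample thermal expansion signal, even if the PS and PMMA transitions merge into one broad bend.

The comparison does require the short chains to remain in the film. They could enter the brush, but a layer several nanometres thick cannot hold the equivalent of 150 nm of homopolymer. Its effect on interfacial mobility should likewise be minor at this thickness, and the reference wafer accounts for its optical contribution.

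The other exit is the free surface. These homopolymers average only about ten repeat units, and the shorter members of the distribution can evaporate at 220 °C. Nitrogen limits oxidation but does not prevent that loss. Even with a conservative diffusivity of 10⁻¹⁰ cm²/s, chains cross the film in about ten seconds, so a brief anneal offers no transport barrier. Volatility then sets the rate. What matters is whether enough could leave to erase the shift. Vapour pressure falls steeply with each added repeat unit, so a brief anneal under nitrogen should remove mainly the lightest oligomers and leave most chains near 1 kg/mol in place.

The loading also provides a wide margin. Taking rough glass transitions of 380 K for the long blocks and 300 K for the additives, the Fox relation gives about 335 K at 50 wt%, a drop of 45 degrees. Even if half the homopolymer escaped, the film would still contain 33 wt% and vitrify near 349 K, about 30 degrees below the neat copolymer. The surviving chains would be somewhat longer and less effective, but the difference would remain easy to resolve. Erasing it would require losing nearly all the additive.

The blends may adopt a different cylinder orientation on this brush, but vitrification reflects local segmental motion and should barely depend on which way the domains point.

I expect a clearly lower, possibly broader, transition in the blends. That would be consistent with plasticization, without proving that it accounts for all the faster ordering. Please send the films as planned, with the same brush and anneal.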